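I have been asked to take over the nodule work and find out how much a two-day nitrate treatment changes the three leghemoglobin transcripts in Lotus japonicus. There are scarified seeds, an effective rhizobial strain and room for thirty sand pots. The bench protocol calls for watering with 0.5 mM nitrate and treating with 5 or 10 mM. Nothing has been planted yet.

The decision that matters most is what my controls drink. The protocol's 0.5 mM allows nodulation, but two days of it can strip away something like a third to two-thirds of these transcripts. If the background removes a fraction f, I would see only the true fold repression multiplied by (1 − f). Since f differs among genes, I would also misjudge their relative sensitivity.

1. I will use nitrogen-free Broughton and Dilworth solution for the four weeks following inoculation, letting fixation support the plants.

2. For the last two days, controls will stay at zero nitrate while treated pots get 5 or 10 mM KNO₃. Other nitrate-free pots will get matching KCl.

3. I will make 0.5 mM a two-day treatment in its own right, calculating f = 1 − (expression at 0.5 mM / expression at 0 mM) for each gene.

4. I will collect everything at one age. Lb1 drops steeply as nodules mature and Lb2 drifts down, so staggered harvests could mimic repression.

5. I will assay the genes individually, because plentiful, less responsive Lb3 would swamp a combined signal. Lb1 and Lb2 have almost identical coding regions, so I need one primer in the 3′ untranslated region for Lb1 and one in the 5′ untranslated region for Lb2.

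6. I will divide efficiency-corrected quantities by the geometric mean of ubiquitin and eIF4A, after confirming that both are stable, and report everything relative to zero nitrate.

Before trusting the outcome, I want the KCl pots to resemble the controls. I also expect class 1 phytoglobin transcripts to rise at the high doses, which would argue against general RNA loss.

My expected sizes rest on limited evidence from short exposures in this species. To learn what lifelong 0.5 mM does, I would need an extra group grown that way. Claims about protein or fixation would need their own assays.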